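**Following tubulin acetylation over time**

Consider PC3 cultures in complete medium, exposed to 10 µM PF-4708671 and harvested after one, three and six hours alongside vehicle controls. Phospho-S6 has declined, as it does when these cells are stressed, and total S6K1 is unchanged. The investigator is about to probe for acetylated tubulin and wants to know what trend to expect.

Acetylation should decline with time, much as it does when S6K1 is lost. An unchanged amount of protein does not guarantee unchanged non-catalytic function. The inhibitor increases S6K1 phosphorylation at Thr389, whereas stress decreases it, and the dephosphorylated form appears to sustain acetylation. Support for this explanation is limited, so measure phospho-Thr389 in the same samples and look for a rise. At each harvest, divide the treated acetylated-to-total tubulin ratio by its vehicle counterpart. Values below one do not by themselves demonstrate a requirement for catalysis.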